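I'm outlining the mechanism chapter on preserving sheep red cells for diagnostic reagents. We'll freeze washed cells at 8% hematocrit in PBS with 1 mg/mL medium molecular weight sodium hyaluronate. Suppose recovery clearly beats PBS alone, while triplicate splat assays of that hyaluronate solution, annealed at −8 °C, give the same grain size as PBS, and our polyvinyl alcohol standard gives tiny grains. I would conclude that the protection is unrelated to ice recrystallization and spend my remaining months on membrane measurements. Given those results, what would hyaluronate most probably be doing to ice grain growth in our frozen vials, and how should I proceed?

The splat result itself looks trustworthy. PBS provides the liquid channels needed for a meaningful assay, polyvinyl alcohol shows that you can detect inhibition, and triplicates should reveal a large effect. I wondered whether freeze concentration would make hyaluronate more potent in the vial, but the splat concentrates it too, roughly fourteenfold at −8 °C.

What the splat lacks is cells. An 8% hematocrit sounds dilute, yet at that temperature only about 7% of the saline remains liquid. Even after shrinking, the cells would occupy perhaps a third of the space between grains. Your vials therefore contain ice bounded by a crowded cell suspension, and its coarsening need not match that of buffer.

Could hyaluronate matter specifically in that setting? It can aggregate red cells and change how they pack, although sheep cells aggregate relatively poorly. Concentrated polymer between packed cells could also alter their contact with ice and make them harder for a moving boundary to displace. Neither effect requires ice binding, and neither would appear in your assay. Direct membrane protection remains plausible, but better recovery cannot distinguish it from reduced ice damage.

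My expectation, held tentatively, is that hyaluronate limits grain growth when cells are present despite being inactive alone. I am much surer that your results would not justify calling the protection unrelated to recrystallization. Before committing those months, repeat the annealing assay with PBS and hyaluronate, each with and without cells at 8% hematocrit, following grain size over time under a cooling and warming history close to that of your vials. If hyaluronate slows growth only with cells, build the chapter around that interaction. If the two cell suspensions coarsen alike, the membrane work becomes the right investment.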